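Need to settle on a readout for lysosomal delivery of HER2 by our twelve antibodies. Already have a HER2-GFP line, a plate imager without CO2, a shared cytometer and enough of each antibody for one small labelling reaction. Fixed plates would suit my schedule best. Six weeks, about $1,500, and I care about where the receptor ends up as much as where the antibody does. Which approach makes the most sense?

I'd use fixed-plate immunofluorescence, feeding the antibodies unlabelled and detecting them afterwards with one fluorescent secondary. With HER2-GFP and a LAMP1 stain, you get antibody, receptor and lysosomes in the same cells, with no need for CO2 on the imager.

In 96-well imaging plates, bind each antibody at about 5 µg/mL for 30 minutes on ice, wash, and chase in the incubator for 0, 1, 4 and 24 hours, using one plate per time point. Run triplicates with and without 100 µM leupeptin, since degradation can make efficient delivery look poor. At 50 µL per well, that takes just 6 µg of each antibody per run. Include untreated wells, an isotype control and trastuzumab, which largely recycles. Geldanamycin makes a useful positive control for receptor degradation.

Fix in 4% formaldehyde for 15 minutes, then block and stain in neutral PBS with 0.1% saponin throughout. Permeabilize any GFP-only wells too, since lysosomal GFP can stay dark after fixation alone, possibly from residual acidity. Use rabbit anti-LAMP1 (assuming yours are human or mouse), cross-adsorbed red and far-red secondaries, and Hoechst. Image in PBS and measure the fractions of antibody and GFP inside the LAMP1 mask, plus total GFP per cell. Receptor loss that leupeptin reduces is good evidence of lysosomal degradation.

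Reagents and plates should come to roughly $1,000 to $1,300. Allow two weeks for a pilot, three for independent repeats and one for follow-up. Check first that your imager resolves LAMP1 puncta, ideally at 40x. If bright surface staining swamps them, block surface antibody with unlabelled Fab against its IgG species before permeabilizing.

If the resolution isn't good enough, switch to the cytometer with a red pH-sensitive Fab reagent, reading GFP loss alongside it. That ranks antibodies well, but needs live cells and also reports acidic endosomes. Save direct labelling for confirming your best two or three.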